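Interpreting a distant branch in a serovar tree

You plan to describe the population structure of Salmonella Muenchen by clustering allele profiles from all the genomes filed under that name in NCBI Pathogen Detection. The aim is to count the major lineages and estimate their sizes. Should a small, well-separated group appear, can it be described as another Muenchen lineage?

Possible cause: The group may not type as Muenchen at all. The stored names are SeqSero2 predictions, but roughly one in every twenty changes when you put the assemblies through SeqSero2 yourself. Most of these become Valdosta, which forms a group apart from Muenchen. Why the runs differ has not been pinned down. Branch length alone cannot tell you which name applies.

Main check: Retype the entire collection with SeqSero2, once from reads and once from assemblies. Two Muenchen results mean that the label stays, even on a distant branch. Two different results mean that input or analysis mode affects the call, so inspect the antigen genes before editing the label. Two matching results for another serovar lead to the steps below.

Follow-up:

1. Run bettercallsal and SISTR, and set aside samples with multiple calls and quality warnings. These are likely mixtures, in which SeqSero2 can join antigens from two serovars and report a third.
2. Add reference genomes for Muenchen and the alternative serovar.
3. Build a tree of the genes behind the disputed antigen. Use fliC for Valdosta, or the rfb cluster when the O antigen is in question.
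4. Cluster the core genome MLST profiles and, separately, the pangenome. Use the actual profiles, because SISTR's core genome serovar label remains Muenchen for genomes that its overall call assigns to Valdosta.
5. Look for the disputed genomes to group consistently with one candidate. The Valdosta group splits from Muenchen in all three trees and joins Valdosta references in the pangenome tree. By contrast, genomes that bettercallsal alone names Umbadah sit with Umbadah by pangenome but do not split from Muenchen by rfb.

Action: The following rule is a starting point whose error rate is unknown, so preserve the original labels in your records. Relabel or exclude the branch when local calls, the antigen tree and genome clustering concur. If only genome similarity favours another name, report it as unresolved.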